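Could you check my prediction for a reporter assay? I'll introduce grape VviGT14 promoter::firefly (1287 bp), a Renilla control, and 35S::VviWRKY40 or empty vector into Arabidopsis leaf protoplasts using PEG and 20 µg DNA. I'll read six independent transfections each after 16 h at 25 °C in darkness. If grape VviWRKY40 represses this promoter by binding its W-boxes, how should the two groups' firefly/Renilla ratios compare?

Let's follow the two signals. Firefly reports VviGT14 promoter activity, while Renilla corrects for DNA uptake and cell survival. Sixteen hours gives us time to make WRKY40 and let it act, although some firefly will accumulate before repression begins.

We should ask whether Arabidopsis could distort a grape factor's behaviour. To erase or reverse repression, it would have to lack an essential partner or supply one that turns the factor into an activator. W-box recognition is intrinsic to the WRKY domain, and the general repression machinery is well conserved between these plants, so neither is especially likely. Native Arabidopsis WRKYs are present in both groups and contribute to the shared baseline.

We also need enough basal activity to see a decrease. That fails only if the empty-vector firefly signal sits near background, which is unlikely with this sensitive reporter and would be obvious in the raw counts.

So we expect a lower firefly/Renilla ratio with 35S::VviWRKY40 than with empty vector, probably a partial reduction, with broadly similar Renilla readings. That would support repression of the promoter. To attribute it specifically to the W-boxes, we would then show that mutating them weakens the effect.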